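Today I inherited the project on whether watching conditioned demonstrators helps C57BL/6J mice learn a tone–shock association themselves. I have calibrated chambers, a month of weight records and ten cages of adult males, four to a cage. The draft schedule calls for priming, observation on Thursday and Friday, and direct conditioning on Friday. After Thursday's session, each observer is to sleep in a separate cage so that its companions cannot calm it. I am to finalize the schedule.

Thursday night is what I need to change. Preventing social buffering sounds sensible, but isolation around observation can leave this strain freezing less during its own conditioning. That applies to isolation begun a day beforehand and continued between sessions. I cannot tell which period matters, so I will avoid both.

On Wednesday I will move each established group into a clean cage. After priming, each observer will watch two demonstrators receive ten pairings, with its companions waiting outside the room, and will rejoin them for the night. After Friday's repeat, it will spend only about 15 minutes alone before five tones and five pairings.

My acquisition measure will be the percentage of the 28 preshock seconds spent immobile on trials 7–10. Controls watching tone-only or unpaired sessions will get the same housing and priming.

The evidence is slim and concerns younger mice in mixed cages, so I am extrapolating to adult males. If we want to verify it, I will cross housing with observation and test the interaction.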